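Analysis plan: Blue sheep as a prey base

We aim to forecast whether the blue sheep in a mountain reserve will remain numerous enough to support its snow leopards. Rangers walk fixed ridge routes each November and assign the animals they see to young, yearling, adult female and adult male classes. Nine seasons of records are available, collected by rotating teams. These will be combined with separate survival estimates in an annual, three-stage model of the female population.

Recruitment index. We will define each season's R as young divided by the sum of adult females and every yearling, whatever its recorded sex. Distant yearlings of both sexes can pass for adult females, and teams will differ in how often this happens. A ratio based on recorded females would therefore be low by an unknown, variable amount, whereas the sum is unaffected.

Projection. Female young will equal 0.5 × R × (adult females + 2 × yearling females), all at the same census. Nonbreeding yearlings must appear because they are in the index's denominator, and doubling supplies the unmodeled males. Each top-row entry will thus be 0.5 times the following November's R times that stage's survival, with the entry for young doubled, since they will then be yearlings.

Verification. A hypothetical herd with 120 adult females, 15 yearlings of each sex and 60 young has R = 0.40. Our code must return 0.5 × 0.40 × 150 = 30 female young.

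Limits. If independent data show unequal yearling sexes on the routes, we will replace 2 with one plus yearling males per yearling female. Undetected young remain uncorrected.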